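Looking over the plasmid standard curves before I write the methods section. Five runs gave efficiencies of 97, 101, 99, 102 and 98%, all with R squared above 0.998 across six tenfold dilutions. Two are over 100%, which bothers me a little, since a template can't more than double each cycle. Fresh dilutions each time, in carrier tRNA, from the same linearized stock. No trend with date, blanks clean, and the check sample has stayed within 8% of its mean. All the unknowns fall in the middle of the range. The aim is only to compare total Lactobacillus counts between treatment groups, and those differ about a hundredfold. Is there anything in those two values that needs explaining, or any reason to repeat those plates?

No, those two values need no explanation, and there is no reason to repeat the plates. Efficiency is estimated from a fitted slope, so small pipetting and fitting errors scatter it on both sides of the true value. An efficiency of 102% corresponds to a slope of about -3.27, against -3.32 for perfect doubling. Your runs average 99.4%, all sit well inside the usual 90 to 110% range, and vary far too little to affect a hundredfold difference.

For the methods, report the values as measured: "Standard curves comprised six tenfold dilutions of linearized plasmid in carrier tRNA. Across five runs, efficiencies were 97 to 102%, with R squared above 0.998, and the check sample remained within 8% of its mean."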